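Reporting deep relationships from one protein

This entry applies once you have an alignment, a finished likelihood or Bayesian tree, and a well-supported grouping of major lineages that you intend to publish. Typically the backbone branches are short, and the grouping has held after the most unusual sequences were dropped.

That stability is insufficient. Slowly evolving sequences can cluster through retained ancestral states while their faster relatives are pulled together elsewhere.

1. Compare each sequence's composition with the mean by chi-square. A pass addresses compositional bias only.
2. Tally unique substitutions where all but one or two sequences agree. This ranks divergence independently of your topology.
3. Make 100 random sequences of alignment length and average composition. Place each separately by parsimony, using 20 random addition orders. Attachments tend to mark divergent branches.
4. Delete sequences or groups drawing 5% or more, and repeat for roughly four rounds. This is essential, because the fastest mask the moderately fast. When few taxa remain, use ranks, as chance alone nears this heuristic cutoff.
5. Redo both measures with each surviving lineage's slowest member, since close relatives hide each other's changes.
6. Map functional differences, because shared constraints also group sequences.

If low divergence or function predicts membership, report the clade as indistinguishable from artifact, though not disproved. Otherwise, accept it provisionally after routine model and sampling checks.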